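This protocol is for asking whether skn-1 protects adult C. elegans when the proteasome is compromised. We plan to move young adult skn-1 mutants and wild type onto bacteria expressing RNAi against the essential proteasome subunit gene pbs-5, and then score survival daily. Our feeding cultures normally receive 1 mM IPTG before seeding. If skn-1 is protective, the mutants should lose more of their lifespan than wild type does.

The usual approach is to induce fully and read overlapping survival curves as evidence that the gene has no role. With an essential target, this can give a false negative. On rrt-1 RNAi, adult gcn-2 mutants die about as early as wild type at 1 mM IPTG, yet live roughly 10% less than wild type at 0.25 mM. The skn-1 and pbs-5 pairing may or may not behave that way, so test both doses.

1. Split the pbs-5 culture, and induce one half with 0.25 mM IPTG and the other with 1 mM. This step matters most, since a negative at 1 mM alone would leave the question open. Both concentrations apply to the liquid culture before seeding.
2. Induce empty-vector cultures identically. They let you separate RNAi sensitivity from the mutation's effect on normal lifespan.
3. Start both genotypes on all four foods together, so that they share the same conditions. Use about 100 adults per group across several plates, as the gap may be small.
4. Score survival, and express each genotype's lifespan on RNAi as a fraction of its lifespan on the matching empty vector. A smaller fraction in the mutant indicates sensitivity.
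5. Compare the gap between genotypes at each dose. Be suspicious when both die very early with their curves together. Early death alone does not disqualify a dose: krs-1 RNAi at 0.25 mM takes over 40% off wild-type lifespan and still distinguishes gcn-2 mutants.
6. Repeat the comparison. Weaker induction probably helps by leaving some target activity, although run-to-run variation might also conceal a small gap at 1 mM. In either case, you want the dose that separates the strains repeatably.

Adopt 0.25 mM if it reproducibly gives the better separation, and make no negative call on skn-1 until both doses are scored.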